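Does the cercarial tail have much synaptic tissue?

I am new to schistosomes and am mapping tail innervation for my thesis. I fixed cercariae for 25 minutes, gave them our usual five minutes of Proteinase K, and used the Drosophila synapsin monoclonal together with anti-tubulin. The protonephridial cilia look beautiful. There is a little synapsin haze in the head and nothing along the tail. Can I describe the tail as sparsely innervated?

That description would mistake a probable preparation artifact for anatomy. The tail has two cords that synapsin staining should reveal. Proteinase K harms this stain, most likely by cutting up the epitope. It also frequently wipes out neural tubulin labeling while leaving cilia brilliant, so a slide can look excellent with its nerves invisible. The essential change is to drop the enzyme.

Here is the full procedure, in which PBSTx means PBS containing 0.3% Triton X-100.

1. Combine fresh cercarial suspension with an equal volume of 8% formaldehyde in artificial pond water, mixing vigorously. Leave it for 2 hours.
2. Rinse with PBSTx, letting the animals settle or spinning them for a few seconds.
3. Treat with 1% SDS in PBS for 20 minutes, with no protease. Room temperature is sensible because SDS comes out of solution when cold.
4. Rinse with PBSTx again. Block for about 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
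5. Leave in primary antibody overnight at 4 °C, then wash for more than 2 hours.
6. Add fluorescent secondary at 1:400–1:500 overnight at 4 °C. Wash, counterstain with DAPI and mount.

Look for a cephalic neuropil enclosed by nuclei, longitudinal cords and commissures in the head, and the paired tail cords. If they are faint, resist bringing the enzyme back. Substitute a peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop with fluorescein tyramide at 1:50. This reportedly improves signal-to-noise.

This advice rests on qualitative observations, and it is unknown how much the longer fixation and the SDS each contribute. To see the enzyme's effect yourself, split one fixed batch, digest half, and compare nerves and cilia separately at the same microscope settings.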